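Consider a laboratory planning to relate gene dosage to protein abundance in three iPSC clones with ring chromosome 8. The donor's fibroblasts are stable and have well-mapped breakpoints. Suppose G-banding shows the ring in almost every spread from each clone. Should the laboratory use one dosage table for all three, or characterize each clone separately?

Each clone needs its own profile. In iPSCs, a ring chromosome can gain or lose segments despite stable donor cells, and sibling clones can differ. Banding can greatly understate these changes, so a visible ring does not establish dosage.

Reserve DNA from each harvest used for protein, and run a copy-number array on it. Compare the result with the donor profile and at least 25–50 banded metaphases. Retain the donor's table for clones that match. For any that differ, first try relabelling from that clone's own array, or else substitute a verified clone.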